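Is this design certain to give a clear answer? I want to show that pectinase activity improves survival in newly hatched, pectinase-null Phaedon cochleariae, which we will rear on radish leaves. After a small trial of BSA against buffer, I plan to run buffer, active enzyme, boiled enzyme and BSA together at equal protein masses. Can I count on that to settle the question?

Best answer: The usual design compares enzyme with buffer alone, which credits catalysis with anything the protein itself contributes. Yours separates the two, but a clear answer also depends on having enough larvae. On Chinese cabbage, boiled pectinase and BSA both partly rescue these mutants, and active enzyme does better still. On radish, that pattern is something to check.

1. Run your pilot on radish, in several cages per treatment, with BSA at the full planned enzyme mass. Track survival and food eaten per living larva. If BSA helps, expect less room between active enzyme and its controls.

2. Set group sizes from the smallest active-versus-boiled difference you would care about. This is where a sound design most easily fails, since a gap half as wide needs about four times the animals. A rough rule for 80% power at the 5% level is 16p(1 − p)/d² per group, where p is the mean of the two survival proportions and d is their difference. Add cages to allow for variation between them.

3. If the pilot is too noisy to guide you, assume the protein controls land midway between buffer and active enzyme. Repeat the calculation with them nearer each end.

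4. Test the boiled preparation on pectin. Leftover activity could shrink the very difference you are after.

5. Randomize cages, run all four treatments simultaneously, and use the same wetting agent in each.

6. Estimate catalysis from active minus boiled, and the general protein effect from BSA minus buffer, with intervals that account for cages. A wide interval spanning zero leaves the question open.

Keep your four groups, and start the main run once you have enough hatchlings to resolve the smaller gap.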